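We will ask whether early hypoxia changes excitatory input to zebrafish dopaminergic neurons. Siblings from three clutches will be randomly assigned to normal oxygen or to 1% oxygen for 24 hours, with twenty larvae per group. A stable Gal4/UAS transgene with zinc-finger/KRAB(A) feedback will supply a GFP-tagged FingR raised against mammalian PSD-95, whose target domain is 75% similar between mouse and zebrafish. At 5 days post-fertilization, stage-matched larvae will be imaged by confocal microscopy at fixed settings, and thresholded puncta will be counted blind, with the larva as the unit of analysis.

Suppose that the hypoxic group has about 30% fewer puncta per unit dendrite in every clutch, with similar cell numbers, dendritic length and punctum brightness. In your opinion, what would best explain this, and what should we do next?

Let's start with what a punctum represents. We are using a probe raised against mammalian PSD-95, so we might worry that it misses the fish protein. But binding depends on a folded surface patch, which can be well conserved at 75% overall similarity. Failed binding should give us mostly diffuse or nuclear fluorescence in both groups, and the sequence is the same in treated and untreated siblings. Discrete dendritic puncta that decline in every clutch would be hard to explain that way.

Next, could hypoxia reduce the amount of reporter and push puncta below our threshold? To lose 30% of them, we would expect a noticeable dimming of those that remain, and brightness is unchanged. The zinc-finger/KRAB feedback also adjusts probe production to the available target, because unbound probe represses its own transcription. GFP needs oxygen to mature, but this takes roughly an hour or so once oxygen returns, so an early exposure should leave ample recovery time before day 5.

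We should also consider developmental delay, since hypoxia slows embryos and younger neurons have fewer synapses. However, we have matched stages, and both cell numbers and dendritic length are similar. A general delay large enough to remove nearly a third of the puncta would probably show in those measures. A delay specific to synapse maturation remains possible, but that would itself be an effect on excitatory input.

Our best explanation is therefore that early hypoxia really reduces the density of PSD-95-containing excitatory postsynaptic sites on these neurons. Next, we should record miniature excitatory currents, expecting lower frequency with roughly preserved amplitude, and check that puncta sit opposite a presynaptic marker. Following the same larvae over time, including beyond day 5, would then tell us whether fewer synapses form or more are removed, and whether the deficit persists.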